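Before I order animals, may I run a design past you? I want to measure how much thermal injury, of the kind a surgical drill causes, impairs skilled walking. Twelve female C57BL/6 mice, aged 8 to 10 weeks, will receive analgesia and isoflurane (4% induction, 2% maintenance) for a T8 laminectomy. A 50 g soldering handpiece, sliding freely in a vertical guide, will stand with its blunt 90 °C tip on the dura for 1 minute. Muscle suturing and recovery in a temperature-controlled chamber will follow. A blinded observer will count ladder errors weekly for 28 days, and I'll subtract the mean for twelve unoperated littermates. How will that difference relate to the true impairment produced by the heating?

I first want to know what the cord experiences besides heat. Because the handpiece slides freely, its whole 50 g, about 0.5 N, rests on the dura. Assuming a contact area of roughly 1 to 2 mm², that is 250 to 500 kPa, more than twenty times arterial pressure, on a cord only about 2 mm wide. Such a load for a minute is a substantial compression injury, and I would expect lasting hindlimb deficits even with the iron cold. The animals might be unable to step on the ladder, leaving little room to detect any additional thermal damage.

Unoperated littermates also leave the laminectomy uncontrolled. A careful laminectomy usually causes only mild, transient impairment, so I would expect that to matter mainly in the first week.

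The difference will therefore probably overstate the impairment from heating considerably, because it combines crush, heat and surgery. Before ordering, I would clamp the handpiece in a micromanipulator so that the tip just touches the dura, and use controls with the same laminectomy and one-minute contact from a tip at body temperature. Adding a cold control while keeping the 50 g load would only measure what heat adds to an already crushed cord.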